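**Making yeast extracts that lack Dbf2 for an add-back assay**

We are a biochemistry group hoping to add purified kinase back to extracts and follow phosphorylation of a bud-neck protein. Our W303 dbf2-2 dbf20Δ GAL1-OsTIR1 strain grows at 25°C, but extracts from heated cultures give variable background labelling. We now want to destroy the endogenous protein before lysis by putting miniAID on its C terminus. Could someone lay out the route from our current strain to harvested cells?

**Best answer:** Introduce the dominant downstream bypass CDC14-TAB6-1 first, and only then add 3×miniAID. Direct tagging assumes that an uninduced degron is harmless. Here the weakened kinase has no backup, and either one or three C-terminal repeats are lethal without auxin or galactose. A shorter tag will not save you, and any survivors may be mistargeted or carry suppressors.

Dbf2 promotes release of Cdc14 from the nucleolus. TAB6-1 loosens that anchoring, so tagged cells grow well, although the three-repeat strain still stops proliferating when degradation is induced.

1. Bring in CDC14-TAB6-1 by crossing or integration, and sequence it.
2. Transform with 3×miniAID-kanMX and select on YPD with G418 at 25°C. Verify the integration and check that recombination kept the temperature-sensitive mutations. If you switch to an untested allele, tag a diploid heterozygous for the bypass and dissect tetrads to see whether tagged spores need it.
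3. Spot clones beside their untagged parent at 30°C on YPD and on 2% raffinose plus 1% galactose, with and without 0.1–0.25 mM indoleacetic acid. Tagged clones should fail only with both galactose and auxin.
4. Freeze independent clones as dbf2-2-3×miniAID::kanMX dbf20Δ CDC14-TAB6-1 GAL1-OsTIR1. Record mating type, markers and whether wild-type CDC14 remains.
5. Choose the harvest time from a western blot time course at your working temperature. Failure to grow does not prove that the protein is gone. Combining heat with degradation needs its own pilot.
6. Monitor budding, DNA content and lysis, because depleted cells can still split their septin rings and rebud at 30°C.

Deregulated Cdc14 can itself alter phosphorylation. Make every control extract from cells carrying the bypass, matched for temperature, sugar, auxin and cell-cycle stage. Also compare untagged cells with and without the bypass to check that it does not mask the signal from your substrate.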